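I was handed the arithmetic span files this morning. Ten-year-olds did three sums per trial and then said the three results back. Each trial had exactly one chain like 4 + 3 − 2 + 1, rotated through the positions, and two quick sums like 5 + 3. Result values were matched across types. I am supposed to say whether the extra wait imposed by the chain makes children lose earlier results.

Children remember a chain's own result worse, even though solving it adds nothing to that result's wait. So I cannot simply compare "chain follows" with "no chain follows", since only the second group contains chain results. That could cancel real forgetting, and matched values won't help.

I need position and own length both held equal. Only position two allows that, so I'll compare quick–quick–chain with chain–quick–quick. Even there, the preceding sum changes, which I must flag. I'll estimate the chain's own cost as a separate term and request future trials with varying numbers of chains.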